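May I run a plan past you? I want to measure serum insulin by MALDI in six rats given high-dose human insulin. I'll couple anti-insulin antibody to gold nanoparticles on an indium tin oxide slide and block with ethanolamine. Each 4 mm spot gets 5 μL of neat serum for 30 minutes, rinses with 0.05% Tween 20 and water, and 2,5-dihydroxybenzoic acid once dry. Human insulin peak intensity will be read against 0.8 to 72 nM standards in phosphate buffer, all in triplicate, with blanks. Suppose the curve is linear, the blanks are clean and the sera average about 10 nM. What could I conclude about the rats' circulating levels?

A MALDI peak from one of these spots depends on how much insulin the antibody captures and how well that insulin then crystallizes with the matrix and ionizes. Reading concentration from a curve assumes both steps work equally well for standards and samples.

Your standards have nothing competing with them. In 5 μL of serum, though, roughly 50 fmol of insulin sits among roughly 300 μg of other protein, plus lipids. Ethanolamine quenches leftover coupling groups, but does little to stop that material adsorbing. Serum can slow binding and obstruct the antibody during a short incubation, and whatever survives the rinses can suppress ionization. The washes will help, but I wouldn't assume they make the two surfaces equivalent, and a severalfold difference is plausible.

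Would your controls reveal it? The linear curve shows that the assay behaves in buffer, clean blanks show that it doesn't invent a peak, and triplicates measure scatter. All would look fine if every serum lost the same fraction of its signal. Rat insulin is close in mass, but it should be well under 1 nM after this dosing, so it adds little.

So you could conclude that human insulin is present and gives about the same signal as 10 nM in buffer. You couldn't yet report 10 nM as the circulating level. The true value is probably higher, by a factor these data can't supply.

I'd remake the standards in pooled serum from untreated rats and add a fixed amount of internal standard to every sample and standard before capture. Isotope-labelled insulin would work, as would a mass-resolved variant that your antibody binds, such as porcine insulin. Then calibrate on the peak ratio, check recovery of a known spike in the study sera, and read the six rats against that curve.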